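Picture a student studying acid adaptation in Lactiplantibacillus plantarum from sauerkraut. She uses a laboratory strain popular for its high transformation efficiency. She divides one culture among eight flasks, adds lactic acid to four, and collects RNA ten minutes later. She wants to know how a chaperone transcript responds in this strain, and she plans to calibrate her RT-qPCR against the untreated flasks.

Should easy transformation worry us? It matters when the calibrator and samples differ in restriction-modification systems. Remember that BM110 lacks SagCOH1II, whose methylation raises nanR in about nine out of ten CC17 group B streptococci, so it makes a misleadingly low baseline. But her flasks all came from one culture and share the same systems. She should go ahead. She subtracts a stable reference gene's Cq from the target's, subtracts the untreated mean of that difference, and reports 2^(−ΔΔCq), provided both assays amplify at nearly full efficiency.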